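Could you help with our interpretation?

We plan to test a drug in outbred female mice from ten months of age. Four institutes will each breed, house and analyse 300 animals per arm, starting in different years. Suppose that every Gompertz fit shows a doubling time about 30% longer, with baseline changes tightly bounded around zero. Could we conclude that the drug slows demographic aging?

Sorting a benefit into slope and baseline is risky when all the uncertainty is estimated within one run. A single mouse cohort can give a highly significant split that changes sharply in the next, probably in part because the two parameters compensate for each other.

For that to mislead you, variation between cohorts must go unobserved. Your four institutes supply independent animals, conditions and fits, so their agreement would directly show that the slope effect recurs.

On that result, yes. Report each institute's hazard ratio and both parameters with intervals, and conclude that the drug slows demographic aging in these female mice, with little change in baseline hazard.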